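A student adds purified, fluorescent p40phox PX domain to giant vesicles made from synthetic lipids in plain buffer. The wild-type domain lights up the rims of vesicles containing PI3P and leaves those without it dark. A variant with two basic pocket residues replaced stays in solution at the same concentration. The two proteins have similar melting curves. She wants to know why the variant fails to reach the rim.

**What explanation would most people try first?** They would say that the variant has lost lipid binding.

**When can that reasoning mislead?** It misleads when the domain also associates with a protein on the membrane. In TKS5, R42A removes detectable lipid binding with little effect on MT1-MMP association or endosomal targeting, while R93A removes those two and largely spares lipid binding. Combining them confuses the causes.

**Does that concern apply here?** No, because synthetic vesicles offer no partner protein. She should compare background-subtracted rim intensities and report impaired binding to PI3P membranes.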